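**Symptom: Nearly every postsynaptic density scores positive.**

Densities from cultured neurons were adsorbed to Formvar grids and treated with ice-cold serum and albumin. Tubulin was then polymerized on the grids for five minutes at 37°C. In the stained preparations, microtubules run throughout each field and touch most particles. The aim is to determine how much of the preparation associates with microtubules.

**Likely cause:** Despite cold blocking, the film itself may retain microtubules at 37°C, creating incidental contacts.

**Remedy:** Prepare fresh grids. Between the cold blocks and tubulin, insert a 15-minute block at 37°C using 10% goat serum with protease inhibitors (1:100), followed by a quick rinse. Equilibrating in warm buffer alone leaves adhesive sites available.

**Check:** Evidence for this fix is limited, so test it without densities. Twice-blocked film should carry almost no microtubules when unblocked film carries many. Otherwise, extend the warm block and retest. Regard earlier scores as possibly too high.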